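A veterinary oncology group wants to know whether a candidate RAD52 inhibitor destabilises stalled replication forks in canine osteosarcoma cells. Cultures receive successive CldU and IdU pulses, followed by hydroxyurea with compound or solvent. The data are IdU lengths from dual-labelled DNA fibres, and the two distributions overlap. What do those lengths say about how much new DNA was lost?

Measured length arises wherever at least one labelled strand remains. A reversed fork pairs two labelled strands, so if they lose lengths a and b from the tip, visible shortening is min(a, b). When b is zero, nothing shows. Removing single-stranded DNA ideally makes the shortening max(a, b).

Therefore, digest permeabilised cells with S1 nuclease (20 U/mL, 30 minutes, 37°C) before spreading, alongside mock digests. Compare compound with identically processed solvent controls. S1-dependent shortening that the MRE11 inhibitor mirin prevents supports concealed degradation. For RAD52 this mechanism remains inferred, so test it in these cells.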